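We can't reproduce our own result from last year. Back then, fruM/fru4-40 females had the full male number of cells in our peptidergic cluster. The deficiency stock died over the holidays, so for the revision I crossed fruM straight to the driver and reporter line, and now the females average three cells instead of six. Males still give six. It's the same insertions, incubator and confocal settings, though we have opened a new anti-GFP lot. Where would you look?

I'd look at the cross first, because your females now carry a wild-type fru chromosome in place of the deficiency. Both genotypes have one FruM-producing copy, yet fruM/+ only partly specifies the male tachykinin neurons, for unknown reasons, and your cluster may behave similarly. Get fru4-40 again and compare fruM/fru4-40 with fruM/+ sisters, stained together and counted blind. Six versus three would settle it. Another allele lacking FruM, such as fruSat15, is a fallback, but avoid fruFLP, which retains some function.

Meanwhile, plot the individual counts. If they split between six and the normal female number, you're probably including daughters that never inherited fruM, so recheck the balancer markers and verify the stock by PCR.

The antibody is least likely, since males still give six, though it could miss dimmer female cells. If the original genotype also gives three, try another lot or check native GFP.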